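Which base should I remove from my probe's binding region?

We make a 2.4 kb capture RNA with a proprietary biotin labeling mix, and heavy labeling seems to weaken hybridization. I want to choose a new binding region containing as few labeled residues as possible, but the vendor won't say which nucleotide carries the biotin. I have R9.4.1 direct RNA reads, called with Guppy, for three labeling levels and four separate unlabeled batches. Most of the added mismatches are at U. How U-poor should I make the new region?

Establish that the biotin is on U before redesigning. If it is on C, a U-poor region could carry even more label. With your flow cell and caller, biotinylated C can drive up mismatches chiefly at U, which is the shakiest base to begin with. A clean dose trend does not settle the matter.

Give each site a score equal to its labeled error rate minus its average unlabeled error rate, where error rate is mismatches / (matches + mismatches). Use the four unlabeled batches to decide what coverage is adequate and what score exceeds noise. Then inspect the 120 highest and 120 lowest scores, which are your 5% tails. The likely carrier is the reference base that crowds the high tail beyond its share of both the low tail and the probe. Trust it only if other tail sizes agree and unlabeled batches scored against each other show no such preference.

Markedly slower passage of five-base windows centered on that base would add confidence. Since this has been tested on little sequence diversity, try a known biotin nucleotide on your template as well. Then minimize the base those checks support.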